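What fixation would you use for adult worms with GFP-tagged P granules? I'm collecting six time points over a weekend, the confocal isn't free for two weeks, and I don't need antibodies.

I'd use a short formaldehyde fix on whole worms and store them in buffer at 4°C in the dark. GFP usually survives two weeks this way, and you can skip the freeze-cracking needed for antibodies.

For each time point:

- Wash the worms off in M9 with 0.01% Tween-20 and rinse twice. Work quickly at their growth temperature, since heat and stress can alter P granules.
- Fix in 4% methanol-free formaldehyde in PBS, pH 7.4, for 20 minutes at room temperature with rocking. Use at least ten volumes per worm pellet.
- Quench for five minutes in PBS with 100 mM glycine, then wash three times in PBS with 0.1% Tween-20.
- If you want DAPI, permeabilize for five minutes in cold 70% ethanol, wash again, and stain at 1 µg/mL.
- Store in PBS with 0.02% sodium azide. Mount the day before imaging in buffered glycerol antifade, with spacers so the gonads aren't crushed.

Try one batch before the weekend and compare it with live animals on any fluorescence microscope. The cuticle slows fixative entry, so check that the granules still form crisp rings around the germ nuclei. If they look diffuse, try a 30 to 45 minute fix. If they are sharp but dim, drop to 2% formaldehyde.

Include heat fixation in that trial, since it would save weekend work. Add about 1 mL of 95°C water to rinsed worms, without levamisole, try a few seconds to a minute, then cool promptly and store in buffer with azide at 4°C. GFP can survive this and keep for months, P granules can stay in place, and gut autofluorescence nearly disappears. Some reporters dim or lose their pattern, so use it only if yours matches live animals.

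Five minutes in methanol at -20°C is a good alternative if formaldehyde penetration remains poor, though it shrinks tissue and can cost GFP signal. For fine granule measurements, dissected gonads fixed in formaldehyde for ten minutes give better images, but mean much more weekend work.

Keep fixation times identical, and collect about 50 animals per time point in low-binding tubes, with a spare tube of each. Image all six in one session with the same settings, and compare them only with other fixed samples, because fixation can change granule size and contrast.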